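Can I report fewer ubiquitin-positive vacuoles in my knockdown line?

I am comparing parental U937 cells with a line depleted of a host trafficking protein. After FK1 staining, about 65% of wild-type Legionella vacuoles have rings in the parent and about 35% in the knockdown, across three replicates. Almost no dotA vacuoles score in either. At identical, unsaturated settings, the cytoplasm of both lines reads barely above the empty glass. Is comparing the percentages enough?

Percentages like these arise from judging whether each vacuole's rim is brighter than its surroundings. Because FK1 recognizes cytosolic polyubiquitin too, a line with bright cytoplasm can lose visible rings while still recruiting normally. Both your lines are nearly as dark as the glass, so that explanation does not apply.

Use the ordinary comparison. Pick vacuoles independently of FK1, set the cutoff from dotA, score at least 100 per replicate blind, and compare the replicate percentages. If the difference holds, report a lower frequency of positive vacuoles in the knockdown at that time point.

Your parental value is unremarkable, as intact U937 cells and mouse bone marrow-derived macrophages generally give around 55–80%. Some labs do encounter masking in U937 while others do not, so keep checking the cytoplasm and both bacterial controls in new batches. Staining vacuoles from a postnuclear supernatant would become necessary only if background concealed your wild-type control.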